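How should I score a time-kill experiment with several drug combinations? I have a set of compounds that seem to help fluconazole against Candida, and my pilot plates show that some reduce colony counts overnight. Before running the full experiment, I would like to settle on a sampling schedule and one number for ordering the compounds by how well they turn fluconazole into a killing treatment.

Order them by the drop in viable count at 72 h. Tolerant Candida grows slowly above the minimum inhibitory concentration (MIC), and survivors of a combination can take days to recover. Fluconazole with cyclosporin A or FK506 can look excellent on day one and be growing by day three, while an equally fast partner keeps counts undetectable. A kill rate, or a run ending at 48 h, can miss that difference.

1. Read the fluconazole MIC at 24 and 72 h. A rise of more than twofold indicates tolerance. Without one, this comparison may tell you little.
2. Inoculate at about 10⁵ CFU/ml, with untreated and single-drug controls. Consider fluconazole plus brefeldin A as a reference for lasting killing. Cyclosporin is a reference for early killing only.
3. Sample at 0, 24, 48 and 72 h, including cultures that seem to have cleared.
4. Wash the cells and plate on drug-free agar. Include 100 µl undiluted, for a limit of 10 CFU/ml, and keep a wide dilution series late so that regrowth is countable.
5. Rank by net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Three logs conventionally counts as fungicidal.
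6. Report rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU), and compare it with replicate variation. List 24 h killing separately.
7. Call combinations below detection tied. Larger plated volumes or lower partner doses may separate them. Run longer if counts are still moving enough to change the order.
8. Confirm the leaders in a 72 h dose matrix. Resuspend each well, spot 2 µl on drug-free agar and incubate for 24–48 h. Blank spots support killing, though they can miss sparse survivors.

The evidence for regrowth is narrow, covering wild-type C. albicans in rich medium, so watch what your own references do. Empty plates prove neither sterility nor efficacy in animals.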